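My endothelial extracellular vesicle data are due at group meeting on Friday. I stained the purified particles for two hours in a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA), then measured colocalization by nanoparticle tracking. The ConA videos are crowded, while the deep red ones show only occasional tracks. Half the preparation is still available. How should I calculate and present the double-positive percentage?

A percentage taken from those videos could present a staining failure as a rare population. When ConA is present from the start, MitoLite detection can collapse regardless of their separate targets, and the ConA count may shift too.

Use the remainder for five replicated conditions: no dye, each dye alone, your cocktail, and MitoLite followed by ConA. Keep dye levels, volumes and contact times as similar as you can.

For the last condition, combine 10 µL of vesicles, at around 1 × 10¹⁰ particles/mL, with 1 µL of titrated MitoLite. Leave it at room temperature, protected from light, for about an hour. Add 1 µL of ConA directly, allow another hour, and make up to 1 mL with PBS. That timing is provisional and the supporting evidence is limited, so rely on your controls.

Normalize each fluorescent concentration to scatter and compare it with the corresponding single stain. If losses exceed your replicate spread, cut the ConA or prolong the first step. Then show two percentages on Friday: double positives among MitoLite positives, and among ConA positives.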